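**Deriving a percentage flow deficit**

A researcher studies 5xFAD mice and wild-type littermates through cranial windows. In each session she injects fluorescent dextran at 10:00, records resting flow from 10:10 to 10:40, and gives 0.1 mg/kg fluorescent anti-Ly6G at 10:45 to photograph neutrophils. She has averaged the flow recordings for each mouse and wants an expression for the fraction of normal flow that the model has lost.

A flow recording reflects the animal's condition at that moment, including the effects of anything already injected. Let untreated mean flows be M in the model and C in controls. The desired deficit is D = 1 − M/C.

If a label raises these flows by fractions a and w, the observed deficit becomes d = 1 − M(1 + a)/[C(1 + w)]. Rearranging gives D = 1 − (1 − d)(1 + w)/(1 + a).

With anti-Ly6G circulating, a can exceed w even at a non-depleting dose, probably because weaker neutrophil adhesion relieves stalls that controls rarely have. Then d understates D. Evidence for this is limited and inconsistent across labs, so anyone using post-injection flow should measure both rises against vehicle controls.

Here, recording ended at 10:40 and the antibody arrived at 10:45. Hence a = w = 0 for these data, and D = d. She should use the ordinary expression, one minus the ratio of group means, with a confidence interval based on individual mice. No adjustment is needed.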